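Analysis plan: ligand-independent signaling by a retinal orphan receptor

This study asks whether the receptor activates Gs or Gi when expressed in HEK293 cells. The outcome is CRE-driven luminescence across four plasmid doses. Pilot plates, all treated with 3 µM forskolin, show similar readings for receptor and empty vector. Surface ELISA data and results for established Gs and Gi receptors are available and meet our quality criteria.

The pilot will be treated as unresolved, since simultaneous Gs and Gi activity can sum to no change in a fully responsive assay. The primary analysis will estimate receptor-to-matched-vector ratios separately at zero, submaximal and high forskolin, without pooling. Stimulation that turns into suppression as forskolin increases will suggest dual coupling.

Pathway assignment will rest on removing the opposing arm. Dose-dependent stimulation under pertussis toxin will support Gs, and suppression in forskolin-responsive Gαs/olf knockout cells will support Gi. We will declare neither detectable only if all conditions remain flat and controls verify both interventions.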